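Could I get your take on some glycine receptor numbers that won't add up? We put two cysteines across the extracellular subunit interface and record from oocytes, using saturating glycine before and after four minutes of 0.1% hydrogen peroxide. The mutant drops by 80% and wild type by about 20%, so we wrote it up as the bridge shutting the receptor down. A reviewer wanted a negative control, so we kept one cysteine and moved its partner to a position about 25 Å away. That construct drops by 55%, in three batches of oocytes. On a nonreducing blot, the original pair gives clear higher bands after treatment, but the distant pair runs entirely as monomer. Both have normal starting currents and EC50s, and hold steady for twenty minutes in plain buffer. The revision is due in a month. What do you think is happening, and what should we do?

My best bet is that peroxide inhibits by oxidizing an unpaired cysteine, probably the retained one, to sulfinic or sulfonic acid. Your original pair does crosslink, but the bridge may not cause all the inhibition, and subtracting 55 from 80 won't isolate its contribution.

- Start making all three single mutants now. A drop near 55% identifies the culprit.
- Meanwhile, follow peroxide with 10 mM DTT for five minutes on both pairs and wild type. Disulfides should reverse, whereas overoxidation won't.
- Replace peroxide (yours is about 30 mM) with 1 µM copper sulfate for 40 seconds, wash thoroughly, and repeat the recordings and blots. This may link your pair while sparing the controls, but check wild type first because copper can inhibit glycine receptors. If linking fails, try 100 µM copper and 400 µM phenanthroline for a minute. Order MTS-2-MTS as a backup.

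With R as the fraction of current remaining, inhibition from linking is approximately 1 − R_double/R_expected, where R_expected = R_single1 × R_single2/R_wildtype.

Keep the claim if inhibition is pair specific, survives washout and reverses along with the bands. Otherwise, report proximity and drop the functional conclusion.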